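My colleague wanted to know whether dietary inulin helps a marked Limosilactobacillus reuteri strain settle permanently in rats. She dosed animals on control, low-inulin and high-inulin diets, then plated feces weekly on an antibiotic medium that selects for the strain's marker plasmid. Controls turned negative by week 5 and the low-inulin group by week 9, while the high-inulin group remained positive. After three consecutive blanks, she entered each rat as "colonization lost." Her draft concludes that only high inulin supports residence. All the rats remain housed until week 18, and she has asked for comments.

A fecal count measures bacteria leaving the gut, and it cannot show whether or where others remain. Even after a couple of months of blanks, intestinal contents may hold ten or a hundred times the fecal detection limit. Requiring three negatives does not solve this, and the draft may be crediting inulin with residence when it only prolongs shedding.

The essential change is to sample the intestine of every rat at week 18, including all those entered as lost. She should collect feces immediately before euthanasia, then remove contents from the proximal small intestine, ileum, cecum and colon into separate preweighed tubes, cleaning her tools between sites. Each sample should be weighed, homogenized, diluted and spread on the same medium as before.

The load in CFU/g is (colonies × dilution factor × suspension volume) ÷ (plated volume × sample mass). She should also calculate what one colony would represent in every tube, because scant contents raise the detection limit.

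Diets should then be compared site by site, showing both loads and the share of positive rats. Kruskal–Wallis and Dunn's tests are suitable for the loads, although failure to find a difference will not establish equivalence. Shedding time, internal abundance and location each deserve their own conclusion.

Next, she should set each rat's final fecal result beside its segment results and verify colony identity wherever they conflict. Verified cases with blank feces count as carriage without detectable shedding. Because cells that lose the plasmid will not grow on her plates, she also needs to culture without that antibiotic and screen for a strain-specific chromosomal marker. In rats negative throughout, the strain is simply undetected at those sites and limits.

Hidden carriage has a small evidence base in mice, and its cause is unsettled, so her rats may behave differently. Until she has looked, the draft should describe detectable shedding and call final carriage in the negative groups unknown.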